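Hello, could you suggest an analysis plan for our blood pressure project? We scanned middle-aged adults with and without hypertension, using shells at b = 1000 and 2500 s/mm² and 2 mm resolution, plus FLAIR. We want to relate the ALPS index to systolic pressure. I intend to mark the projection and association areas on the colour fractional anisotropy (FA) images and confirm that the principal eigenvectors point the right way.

The most useful change is to mark them on an image that reveals crossing fibres. Colour and principal eigenvectors describe only the dominant bundle. A smaller left–right bundle can pass both checks, barely affect FA, and still inflate ALPS.

Fit tensors to the b = 1000 shell and compute λ2/λ3, the second eigenvalue divided by the third. Make another colour image with ratios over 1.8 set to black. Support for that value is limited, so check that it darkens known crossings and preserves coherent tracts before committing.

With clinical details hidden, find where blue and green separate best at the ventricle bodies. Mark 2 × 2 voxels per band per hemisphere, excluding black voxels and FLAIR lesions. Compute (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

Repeat independently on the original image and report both regressions. If masking flattens the slope, tract anatomy may have contributed, although masking can also remove perivascular signal. Small or shallow crossings will remain. Your higher shell permits checking fibre orientation distributions for left–right peaks, but that addition is untested.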